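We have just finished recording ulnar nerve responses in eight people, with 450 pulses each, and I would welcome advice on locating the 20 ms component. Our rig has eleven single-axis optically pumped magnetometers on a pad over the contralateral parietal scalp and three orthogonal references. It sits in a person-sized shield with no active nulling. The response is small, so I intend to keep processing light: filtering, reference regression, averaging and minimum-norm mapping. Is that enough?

A map made that way could put the maximum in the wrong place, because substantial uniform interference can outlast regression. Add first-order homogeneous field correction and test it. Your small response may lose half its height yet stand out more clearly.

Exclude bad channels, then filter and regress as planned. Build N, with one unit orientation per row for your n sensors, and apply M = I − N pinv(N) to the recordings. Use ML in place of the lead field L, estimate covariances from the corrected epochs, and whiten at rank n − 3.

Run your original pipeline on those same channels and trials. Score both at sensor and source levels using |peak mean − baseline mean| / baseline standard deviation, taking 3 ms around the peak and −200 to −100 ms as baseline.

Choose correction if scores improve across people and the maximum falls near the central sulcus, in cortex your array senses well. This check matters because evidence across rigs is sparse, and nearly parallel sensors covering one field lobe can lose too much signal.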